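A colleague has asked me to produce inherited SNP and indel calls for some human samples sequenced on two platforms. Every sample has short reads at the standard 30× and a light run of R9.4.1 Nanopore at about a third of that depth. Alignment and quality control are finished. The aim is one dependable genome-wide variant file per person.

Most people would feed everything to one neural caller and trust it to discount weak reads. I can't count on that, even if it was trained on this mixture. Sparse Nanopore introduces doubtful candidates and contradictory repeat lengths, so I should expect up to about threefold more error, with indels worst affected. Short reads alone are my default, unless a sample falls below roughly 15×. Findings elsewhere are inconsistent, so I'll score both options on a depth-matched truth genome the model never saw, keeping the higher F1 for the variants we need.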